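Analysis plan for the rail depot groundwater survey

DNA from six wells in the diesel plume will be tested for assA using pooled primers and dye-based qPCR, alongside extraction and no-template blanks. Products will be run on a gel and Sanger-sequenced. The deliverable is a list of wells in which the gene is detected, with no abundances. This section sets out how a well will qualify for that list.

Assays of this kind need extra scrutiny when fluorescence is converted into gene copies. The dye responds to all double-stranded DNA, and a correct band and matching read can conceal other products that add to the count. A survey reporting abundance would therefore need to establish what share of the product is assA.

This survey reports detection alone. A correctly sized band and a matching Sanger read, with clean blanks, show that assA is present, whatever else has amplified beside it. Cloning to measure the target share would not alter such a call and will not be included.

The standard criteria will apply.

1. The extraction and no-template blanks for the batch must be clean. Otherwise, the batch will be repeated.
2. The sample must give a band of the expected length.
3. Its Sanger read must match assA in a database search.

Wells with no product will be recorded as not detected, and those with unreadable traces will be retested. Every well meeting all three criteria will be listed as positive for assA.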